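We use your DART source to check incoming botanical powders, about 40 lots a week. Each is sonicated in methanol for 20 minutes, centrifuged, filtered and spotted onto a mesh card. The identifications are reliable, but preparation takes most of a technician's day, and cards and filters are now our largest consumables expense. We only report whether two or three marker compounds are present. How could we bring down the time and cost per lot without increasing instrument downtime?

I'd try running the powders dry in filter paper cones, which cost pennies and need no extraction. Bare powder blows into the inlet, causing cleaning and carryover, but paper retains it while letting desorbed compounds through.

Fold a 7 cm qualitative disc in half twice, put 10 to 20 mg in the tip and clamp it shut, with the tip at a fixed position on the gas axis. Run for 30 seconds, trying 200 to 350 °C. Weak markers may lose signal, and very fine powders need checking for leakage.

If cones don't suit a product, shorten the extraction. Vortex about 50 mg in 1 mL methanol, or your current ratio, for one minute and spin for another. Dip the closed end of a glass melting point capillary, let it dry and pass it through the gas at your usual temperature, ideally on the linear rail at about 0.5 mm/s. Capillaries are cheap, so run duplicates.

Before switching, run a week's lots both ways, including your weakest acceptable materials, blanks (empty cones) and a wrong botanical, and inspect the inlet for dust. If an extract comes up weak, try five minutes of sonication for that product. In routine use, include a reference lot and blank with each batch, and repeat any missing or borderline marker by the old method before rejecting a lot.

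If you rely on the card holder for automation, spot the supernatant onto plain stainless mesh cut to fit. You can reuse it after a solvent rinse and a pass through the hot gas, provided it blanks clean.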